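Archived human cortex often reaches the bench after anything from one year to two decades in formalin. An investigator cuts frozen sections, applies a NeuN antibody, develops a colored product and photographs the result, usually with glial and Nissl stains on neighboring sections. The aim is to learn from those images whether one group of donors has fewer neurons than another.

Color requires antibody binding, and binding requires a recognizable epitope. A blank section can therefore mean either absent neurons or failed recognition. Since prolonged fixation affects recognition differently even among monoclonals, choose by performance in equally old tissue. Start with mouse Abcam ab104224 at 1:5,000, usable to about twenty years; rabbit ab177487 suits one year but generally fails from five. Surviving signal also drifts, downward for NeuN, Iba1 and Nissl and sometimes upward for GFAP, so match groups on duration. Laboratories do not all agree, so confirm this on your earliest and latest specimens.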